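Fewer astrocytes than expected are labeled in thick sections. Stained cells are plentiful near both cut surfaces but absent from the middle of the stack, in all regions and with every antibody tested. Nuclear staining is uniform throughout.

This is almost certainly incomplete antibody penetration. Nuclear dyes are small and reach the middle easily, whereas antibodies diffuse slowly and get used up near the surfaces. An optical problem would make the signal fade steadily with depth, without recovering at the far surface.

The likeliest cause is too little time or detergent. Stain free-floating with gentle rocking, and keep 0.3 to 0.5% Triton X-100 in the block and both antibody solutions. For 40 to 100 µm sections, give the primary about three days at 4°C and the secondary overnight, with several long washes after each. Thicker sections may need a week. Room temperature speeds things up, provided you add 0.02% sodium azide (omit it with HRP detection).

Next is antibody depletion, which is common with abundant targets such as GFAP. Use 300 to 500 µl per well with only one or two sections, and replace the solution halfway through. Heavy fixation also slows entry, so limit postfixation in 4% paraformaldehyde to overnight. For tissue already fixed, try citrate at pH 6 and 80°C for 30 minutes.

To tell these apart, run neighboring sections with your current protocol, longer incubations with more Triton, and that same extended protocol plus either extra antibody or retrieval. View each stack from the side and plot cell counts against depth. You want a flat profile through the middle. Extend the secondary along with the primary, since either can be the limiting step.

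If the center stays empty, cut at 25 to 30 µm, or use a clearing protocol with delipidation, such as iDISCO, when you need the thickness. Don't report whole-stack densities from the existing sections, because they will be underestimates. You may be able to salvage them by counting within a fixed, fully labeled depth just below the cut surface and dividing by that volume, as long as labeling is complete at that depth in every group.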